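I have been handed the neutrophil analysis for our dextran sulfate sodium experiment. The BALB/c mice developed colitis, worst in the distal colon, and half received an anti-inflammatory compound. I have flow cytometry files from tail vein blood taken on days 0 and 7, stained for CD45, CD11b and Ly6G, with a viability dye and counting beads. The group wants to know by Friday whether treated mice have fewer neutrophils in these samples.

Seeing Ly6G in a colitis project makes me ask which cells could have bound the antibody. Absorptive epithelial cells in the mouse distal colon express it strongly, even in healthy animals. If I had sections or digests of that tissue, I would need to exclude epithelium and identify neutrophils with an independent marker.

These tubes held blood, though. Colonocytes are not part of the sample, however inflamed the bowel was, and Ly6G remains a good neutrophil marker in the circulation. The existing panel will do.

I will gate single, live, CD45-positive cells and take those positive for both CD11b and Ly6G. To get cells per microlitre, I will divide neutrophil events by bead events, multiply by the number of beads added, and divide by the microlitres of blood stained. Absolute counts are useful because percentages also move when other leukocytes change.

Then I will compare the groups at day 7, accounting for each mouse's starting value, and report the result as circulating neutrophils.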